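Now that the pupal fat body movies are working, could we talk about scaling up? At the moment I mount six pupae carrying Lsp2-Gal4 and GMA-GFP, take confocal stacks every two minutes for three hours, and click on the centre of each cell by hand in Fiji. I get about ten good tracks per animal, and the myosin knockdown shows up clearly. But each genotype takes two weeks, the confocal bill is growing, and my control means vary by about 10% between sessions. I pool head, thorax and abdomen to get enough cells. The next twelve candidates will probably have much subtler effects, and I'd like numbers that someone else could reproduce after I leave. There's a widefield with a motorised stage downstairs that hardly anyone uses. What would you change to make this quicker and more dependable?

I'd move to the widefield and automate the tracking with a nuclear marker. Fat body cells are large, so a 10x objective will probably suffice, and bright nuclei are much easier to detect than GMA outlines. Cross UAS-nuclear mCherry into your driver stock in place of GMA-GFP, which seems to slow these cells even when their actin looks normal and could blur subtle effects. For confocal follow-up of hits use LifeAct-GFP, which has little apparent effect on their speed. Expression level may matter, so compare nuclear speeds with and without your insertion.

Mount 20 to 30 pupae in a humidified dish and take a few widely spaced planes every two minutes, as stage speed allows. Keep that interval fixed, since longer ones give lower speeds. Pilot this with controls and the myosin knockdown. If that difference survives, switch over. If haze defeats you, use the nuclear marker on the confocal with coarser stacks.

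Track in TrackMate with fixed settings, checking a few movies against your clicks. Stop pooling regions, since abdominal cells are slower and a changing mix could explain some of that 10%. Choose one, or analyse each separately. Collect white prepupae within an hour, image at a fixed age and temperature, and compare each genotype with controls on the same dish.

Treat the animal as the replicate, spread each genotype over at least three sessions, and include session in the analysis. Use the pilot's variation between animals to set the sample size, perhaps 15 to 20 initially, and confirm hits with a second RNAi line.

Leave the script, settings, a short protocol and an example movie with its expected output, and have a colleague run it before you go.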